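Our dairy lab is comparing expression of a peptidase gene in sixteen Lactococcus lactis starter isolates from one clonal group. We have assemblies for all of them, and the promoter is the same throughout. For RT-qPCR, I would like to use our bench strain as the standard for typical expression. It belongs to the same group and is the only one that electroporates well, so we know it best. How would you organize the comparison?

Find out why that strain electroporates so well. It may lack a restriction-modification system that its relatives carry, leaving the same promoter differently methylated. This happens in group B Streptococcus, where about 91% of CC17 isolates have SagCOH1II and consequently higher nanR expression, while the easily transformed BM110 lacks it and behaves like a deletion mutant.

Compare intact restriction-modification genes across your strains, including their plasmids. If all share the same active systems, this concern disappears. Otherwise, confirm activity using an enzyme blocked by the relevant methylation, which should spare carrier DNA. Look for the motif just upstream of your peptidase gene, and confirm modification by methylation-aware sequencing if possible.

With prevalence p, expect 16 × p carriers, but do not assume that they express more. Your gene could rise, fall or, quite likely, stay unchanged. Set dilutions from a cDNA series of one carrier and one noncarrier, include both in each run, and compare normalized expression by carriage with isolates as replicates. If noncarriers differ from a noncarrying bench strain, something else is contributing.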